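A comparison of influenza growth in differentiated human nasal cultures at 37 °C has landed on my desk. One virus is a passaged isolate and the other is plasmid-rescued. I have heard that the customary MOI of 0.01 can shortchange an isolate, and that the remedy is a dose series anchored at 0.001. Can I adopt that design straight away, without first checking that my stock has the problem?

Yes, I can. In this system a passaged isolate can lag at 0.01 and 0.1 and still match a rescued virus at 0.001. The isolate's curves flatten with more inoculum, while the rescued virus gets to similar titers regardless. The series itself will reveal whether my comparison depends on dose, so it needs no pilot. The onset may vary from stock to stock, which is a good reason to keep all three levels.

First I'll count the cells on a spare insert. Multiplying that count by 0.001, 0.01 and 0.1 gives the TCID50 needed per insert. Two viruses at three doses, with three inserts each, come to eighteen inserts. I'll sample them on one schedule and titrate the washes alike.

Next I'll compare the viruses at 0.001, and then see whether the higher doses tell the same story. I'll also put each virus's own three curves on one plot, where flattening is easiest to spot.

What I can't adopt unchecked is an explanation. If a gap appears only at higher doses, the odds favor a stock problem, chiefly defective interfering particles. These go uncounted in an infectivity titration, compete with intact virus and can induce interferon. Perhaps a larger inoculum puts them into more of the infected cells. Less likely, other material in the stock could provoke an antiviral response, or a genetic difference could matter only at those doses.

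Such a gap would therefore send me to an independently prepared stock with the same sequence. I'd run it next to mine at 0.001 and the troublesome dose, using three inserts per condition. If mine fell behind only at the higher dose, I'd work at 0.001 or replace it, and I'd want a defective-genome assay before naming a cause in print.

Today I'll reserve the eighteen inserts, plus one for counting, and go ahead with the series.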